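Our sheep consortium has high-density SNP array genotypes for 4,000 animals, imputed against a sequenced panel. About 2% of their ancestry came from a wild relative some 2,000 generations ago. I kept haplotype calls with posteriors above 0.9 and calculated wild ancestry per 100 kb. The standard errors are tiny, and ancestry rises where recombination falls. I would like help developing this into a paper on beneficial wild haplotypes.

That trend could arise without any benefit to the sheep. Where crossovers are scarce, a wild tract spans more bases and typically more array markers, so it clears 0.9 more readily. Elsewhere, short tracts drop out in animal after animal. Your standard errors describe sampling and say nothing about these shared omissions.

Begin by rebuilding the map with at least two other programs. Wherever posteriors are available, keep their mean as well as calls at, say, 0.5, 0.7 and 0.9. Place all versions on a regular grid alongside recombination, log-transformed if it is highly variable.

Next, take a maximal overlap Haar wavelet transform of every chromosome, because 100 kb bins blend local and regional patterns. The mean squared coefficient gives each scale's variance. Pool the chromosomes long enough for that scale, weighting by length, and obtain jackknife errors by dropping one chromosome at a time.

Now correlate the programs' coefficients with one another, scale by scale. With old, rare ancestry, agreement may be poor across hundreds of kilobases and become good only beyond several megabases. That boundary is not universal, so measure yours.

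Only then calculate ρ between each version and recombination. Multiply it by √(pq), with p and q the fractions of ancestry and recombination variance at that scale, to see how much of your overall trend arises there. The remainder lies in among-chromosome and leftover scaling terms.

If the negative sign sits at scales where programs disagree, or moves with the threshold, do not build the paper on it. Detection bias would be the likely explanation, though this would not prove it. Report what holds across versions, after examining gene density, and remember that all versions share one array and one imputation. You may find positive correlations at broad scales, which would point toward selection against wild ancestry.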